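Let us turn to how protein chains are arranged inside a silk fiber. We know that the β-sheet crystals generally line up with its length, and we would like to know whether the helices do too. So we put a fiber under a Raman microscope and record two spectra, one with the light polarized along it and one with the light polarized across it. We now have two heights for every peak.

You will be tempted to consult amide I alone. But aligned α- and 3₁-helices can share a fiber, and their opposite preferences in that band can cancel, imitating disorder. So also fit 1266, 1241 and 1416 cm⁻¹. For each, divide parallel minus perpendicular height by their sum. Say "consistent with random" only when these, like amide I, are reliably near zero. Polarization at 1266 and 1416 signals oriented helices, whereas 1241 alone might reflect sheets. Evidence for such cancellation remains limited, so corroborate orientation with polarized infrared.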